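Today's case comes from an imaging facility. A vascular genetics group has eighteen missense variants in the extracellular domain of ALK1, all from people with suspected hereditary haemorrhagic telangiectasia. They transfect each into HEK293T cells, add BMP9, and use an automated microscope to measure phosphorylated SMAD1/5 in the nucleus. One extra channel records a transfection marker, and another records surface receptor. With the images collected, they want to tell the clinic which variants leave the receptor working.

Before you call any variant normal, retest it in endothelial cells, where the disease arises, and in an unrelated line that is not used for protein production. A production line such as HEK293T can give a defective receptor normal signalling and normal surface staining, and a microscope will record that as faithfully as any other instrument. These cells may fold marginal proteins unusually well. If so, knocking out their own receptors won't help.

Next, flag variants at glycosylation sites, cysteines and buried positions, since these could affect folding.

In every host, include wild type, empty vector, benign variants, a binding-defective variant and, if available, a mild folding or glycosylation mutant. The binding mutant can fail everywhere, so it cannot expose a forgiving host. If the mild mutant looks healthy, that host cannot support normal calls.

Establish that wild type signals clearly above empty vector, remembering that endothelial cells have their own ALK1. Titrate DNA below saturation, serum-starve, and include unstimulated wells. Match constructs, readout and timing across hosts, and measure surface receptor in each.

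Now correct for transfection efficiency using your marker, and calculate within each host:

Activity = (variant − empty vector)/(wild type − empty vector).

Set thresholds from that host's benign and pathogenic controls. A variant is functionally normal only if it passes in both non-production hosts. It is damaging if it fails in both, whatever HEK293T showed. Report other patterns as host-dependent or indeterminate, and investigate them by comparing surface-to-total receptor ratios and glycan maturation.

I should add that the evidence for this masking is thin. Its frequency is unknown, the folding explanation is untested, and assay differences may contribute. Your matched assays let you check it for yourselves. Production cells remain useful for making protein and finding strong binding defects.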